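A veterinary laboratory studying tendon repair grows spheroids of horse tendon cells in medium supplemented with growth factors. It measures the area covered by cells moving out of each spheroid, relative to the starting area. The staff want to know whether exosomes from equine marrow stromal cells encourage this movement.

Suppose outgrowth is f(g + s + x), combining growth factors, self-made exosomes and added exosomes. If f plateaus by g + s, even active additions change nothing. Shrinking s can restore sensitivity.

Therefore, from the outset, use a non-toxic GW4869 dose verified to reduce secretion per cell. Compare stromal exosomes against plain liposomes, both with and without inhibitor, matching DMSO. The difference under inhibition measures their ability to replace the missing supply.

The plateau is assumed, and the approach comes from tumour cultures, so check that inhibition actually enlarges the difference in tendon cells.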